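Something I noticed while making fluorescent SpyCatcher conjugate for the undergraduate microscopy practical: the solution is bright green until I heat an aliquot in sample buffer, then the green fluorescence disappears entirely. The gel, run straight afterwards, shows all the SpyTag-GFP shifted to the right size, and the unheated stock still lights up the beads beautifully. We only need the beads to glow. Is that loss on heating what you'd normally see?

Yes, that's completely normal. GFP only fluoresces while its folded barrel surrounds the chromophore, and heating in SDS unfolds it. The SpyTag/SpyCatcher bond is covalent and survives that treatment, which is why you still see the shifted band. Your gel shows that coupling worked and the beads show that the stock is fluorescent, so it's ready for the practical.

Keep the stock in the dark at 4 °C for use within a week or so, or freeze small aliquots for longer. On the day, have the students focus in brightfield first to limit bleaching.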